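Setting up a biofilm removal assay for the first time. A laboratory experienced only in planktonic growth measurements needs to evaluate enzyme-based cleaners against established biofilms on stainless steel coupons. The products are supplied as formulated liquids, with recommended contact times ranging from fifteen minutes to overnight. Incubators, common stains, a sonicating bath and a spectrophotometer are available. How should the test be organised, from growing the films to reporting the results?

Grow films on identical coupons, treat them as each label directs, and measure both remaining biomass and viable cells, because enzymes can remove films without killing them.

- Degrease, rinse and autoclave the coupons. Incubate them in 24-well plates with 2 mL of overnight culture diluted 1:100 for 48 to 72 hours, changing the medium daily. Pseudomonas fluorescens in tryptic soy broth at 25 °C is a convenient start.
- Dip three times in saline, move to fresh wells and treat at the label dose, temperature and time. Include one shared contact time for ranking.
- Run a diluent control for every contact time, plus heat-inactivated product to estimate the detergent contribution and your usual cleaner as a benchmark.
- For biomass, rinse, stain with 0.1% crystal violet for 15 minutes, rinse again, elute in 30% acetic acid in fresh wells and read at 590 nm. Subtract sterile coupons treated with each product, since residues can bind dye. Proteases can sometimes raise staining, possibly by loosening a film without detaching it, so check any increase against the counts before calling it growth.
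- For counts, put separate rinsed coupons into Dey-Engley neutraliser, sonicate for five minutes, vortex and plate dilutions. Check beforehand that neutralisation works and sonication spares the cells.

Pilot with untreated coupons first, aiming for at least a million CFU/cm². Then use three coupons per condition and measurement on three separate days. Report percentage biomass removed and log reduction against matched controls, with confidence intervals and detection limits. Confirm promising products in a CDC biofilm reactor if they are intended for pipework.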